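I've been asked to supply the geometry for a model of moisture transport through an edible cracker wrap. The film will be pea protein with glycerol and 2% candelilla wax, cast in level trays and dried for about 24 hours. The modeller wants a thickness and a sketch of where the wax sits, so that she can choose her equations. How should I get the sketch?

This is a map of composition, and my first instinct, scanning electron microscopy (SEM) of a frozen and snapped edge, would give me a map of topography. When an instrument responds to one property and I ask about another, regions that differ in the way I care about can look identical.

Here globules would stand out as bumps, while a wax-rich zone could run into the protein with no visible step. I'd draw particles in a uniform slab. She would then credit the whole barrier to water detouring around particles, when some of it might come from layers in series.

That weak contrast is probably why fracture SEM of this material can show a compact, globule-studded matrix although some wax has moved to both faces. The evidence is limited, so I shouldn't draw layers on faith either.

I'll put Sudan III in the wax before emulsifying and keep the casting conditions unchanged. Cross-sections go under differential interference contrast at about 200×, beside a wax-free film so that I don't mistake an optical fringe for a band. Then I'll image the air side and the tray side separately by SEM at 1000–2500×, taking several fields each because deposits can be patchy. If the dye runs throughout and both surfaces agree, she gets a dispersion. If bands accompany the globules, she gets a partly stratified film with some wax dispersed in its core.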